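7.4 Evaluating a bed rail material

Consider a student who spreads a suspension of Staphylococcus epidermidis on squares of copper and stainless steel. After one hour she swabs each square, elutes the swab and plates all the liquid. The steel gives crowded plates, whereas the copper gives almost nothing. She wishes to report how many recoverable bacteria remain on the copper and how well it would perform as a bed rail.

Nearly blank swab plates do not establish that few cells remain. Gel pressed directly onto copper can recover 100–1,000 times more colonies, even though the techniques roughly agree on steel. The likely, though unproven, explanation is that copper-injured cells revive on gel but cannot withstand rubbing and elution. Recovery measured on steel therefore does not transfer.

The student should add contact plates on separate, identically treated squares of both metals. Within each technique, she should calculate efficacy as mean log10(steel count) − mean log10(copper count), then report both values, labelled and never pooled. Expect contact plating to show the smaller reduction.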